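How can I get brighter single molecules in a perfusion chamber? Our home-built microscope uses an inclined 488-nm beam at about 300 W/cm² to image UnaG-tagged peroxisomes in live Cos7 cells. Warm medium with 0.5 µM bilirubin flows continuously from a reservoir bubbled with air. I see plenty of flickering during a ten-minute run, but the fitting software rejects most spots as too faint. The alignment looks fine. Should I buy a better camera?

Your air-bubbled reservoir is the giveaway. UnaG darkens through photo-oxidation, but it still blinks with an oxygen scavenger, staying on roughly five times longer and emitting more photons. Stop bubbling. Fill the chamber generously with phenol-red-free, high-glucose DMEM containing 75 mM HEPES (pH 8) and 2% w/v glucose, freshly supplemented with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.5 µM bilirubin. This also helps cells tolerate the laser. Perfuse growth medium afterwards. Survival evidence covers only epi-illumination, so check organelle movement for several hours against unlit cells, and remember that oxygen-dependent peroxisome metabolism will be affected.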